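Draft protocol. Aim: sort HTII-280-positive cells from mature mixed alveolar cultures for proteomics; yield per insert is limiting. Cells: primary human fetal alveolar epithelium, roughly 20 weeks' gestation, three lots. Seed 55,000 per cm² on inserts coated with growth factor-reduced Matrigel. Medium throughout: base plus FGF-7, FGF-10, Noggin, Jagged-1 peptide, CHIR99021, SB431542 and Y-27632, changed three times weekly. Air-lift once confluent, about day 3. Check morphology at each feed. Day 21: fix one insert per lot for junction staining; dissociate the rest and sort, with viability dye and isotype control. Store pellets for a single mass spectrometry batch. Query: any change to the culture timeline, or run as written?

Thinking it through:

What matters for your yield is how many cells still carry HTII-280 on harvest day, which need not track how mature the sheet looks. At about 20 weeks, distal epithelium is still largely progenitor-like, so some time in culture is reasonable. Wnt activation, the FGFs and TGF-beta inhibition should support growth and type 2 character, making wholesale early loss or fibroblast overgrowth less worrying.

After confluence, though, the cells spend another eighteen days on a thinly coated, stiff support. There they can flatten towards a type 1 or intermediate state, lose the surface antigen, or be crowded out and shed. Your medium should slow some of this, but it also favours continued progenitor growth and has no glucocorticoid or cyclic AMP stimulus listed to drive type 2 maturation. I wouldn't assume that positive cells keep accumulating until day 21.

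Would an earlier harvest solve that? It would sacrifice maturity, and would help only if a large population had formed in the first place. Adding maturation stimuli wouldn't necessarily add cells either. So I should ask what conditions the cells have while their numbers are building. From day 3 onwards, yours are in air.

Reasoning can't tell me whether that helps or hurts, but it has been tested experimentally with these fetal cells in this medium. HTII-280-positive cells accumulate after the sheet closes, and they do so better submerged. Lifting at confluence leaves fewer of them, although the margin is uncertain.

Waiting an extra day or two for a tighter barrier would miss most of that growth, which takes 7 to 14 days. Never lifting is no answer either, because submerged numbers peak near day 14 and fall by day 21. Lifting once the population is established maintains it while the epithelium matures.

I would keep your day 21 sort and move the airlift. Feed both chambers until day 14, then remove the apical medium for the final seven days. The evidence for these timings is thin, so in the first run lift one spare insert per lot on day 3 and compare live HTII-280-positive cells recovered per insert at harvest.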